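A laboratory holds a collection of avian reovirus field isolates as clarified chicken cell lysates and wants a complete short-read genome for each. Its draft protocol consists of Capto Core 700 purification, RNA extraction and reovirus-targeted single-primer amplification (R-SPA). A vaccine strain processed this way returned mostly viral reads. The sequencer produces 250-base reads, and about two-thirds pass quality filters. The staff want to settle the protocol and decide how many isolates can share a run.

**Question 1. Will the field isolates behave like the vaccine strain?**

They probably will not. Expect roughly 1–5% viral reads. The resin captures only molecules smaller than about 700 kDa, so bulky host nucleic acids probably stay with the virus, and R-SPA copies them too. A culture-adapted strain can mask this, possibly because its titer is higher. Pooling on its yield can leave field isolates with a tenth of the intended depth or less.

**Question 2. How should the samples be prepared?**

The essential change is to deplete host rRNA before reverse transcription, which usually makes more than half the reads viral. Treat each lysate with resin twice and extract RNA from the unbound fraction. Anneal DNA probes to chicken 18S, 28S and mitochondrial RNAs. Digest the hybridized RNA with RNase H, destroy the probes with DNase I, and clean up on beads. Then make cDNA, perform R-SPA and build libraries. Adding Benzonase offers little more.

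**Question 3. How should the run be sized and checked?**

Aim for 200× mean depth, which should give about 30× on every segment.

Raw reads per isolate = 200 × 23,500 / (usable read length × fraction passing filters × viral fraction).

For depleted samples, assume 50% viral if plaque-purified and 10% if uncharacterized, giving about 56,000 and 280,000 reads here. An undepleted sample at 2% needs about 1.4 million and may still fail. Divide run output by the requirement, leaving slack for uneven pooling. These shares rest on limited evidence and vary widely, so map a pilot of your own isolates to chicken and virus.

Finally, discard host reads, assemble de novo, and look for ten segments totaling about 23.5 kb. Examine each segment's coverage, since a high mean can hide missing segments. An oversized assembly with divergent, well-covered copies of segments suggests mixed strains, which may need plaque purification or deeper sequencing.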